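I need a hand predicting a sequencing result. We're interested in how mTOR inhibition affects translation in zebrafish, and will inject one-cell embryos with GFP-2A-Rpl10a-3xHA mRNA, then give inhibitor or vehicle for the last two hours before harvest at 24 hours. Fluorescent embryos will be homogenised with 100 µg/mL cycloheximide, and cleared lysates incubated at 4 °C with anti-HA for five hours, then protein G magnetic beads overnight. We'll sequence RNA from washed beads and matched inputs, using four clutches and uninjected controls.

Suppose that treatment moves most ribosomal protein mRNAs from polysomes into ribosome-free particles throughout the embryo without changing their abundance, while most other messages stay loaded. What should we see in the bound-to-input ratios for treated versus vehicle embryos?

Your signal starts with tagged Rpl10a being released at the 2A site and assembled into new 60S subunits. If the tag prevented that, embryos would still glow but the beads would recover little mRNA. That seems unlikely, since Rpl10a sits on the ribosome's surface and tolerates tags much larger than 3xHA. Untagged maternal ribosomes will dilute the tagged pool, but both groups have had the same 22 hours to build it before treatment. This mainly costs yield, and recovery of both 18S and 28S rRNA well above your uninjected controls would confirm capture of assembled ribosomes.

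Next, a message reaches the beads if it carries at least one tagged ribosome. That can blunt the response when a message merely goes from many ribosomes to a few, but yours become ribosome-free. They remain in the cleared input and are lost with the unbound fraction. Cycloheximide, cold and the usual magnesium-containing buffer should preserve existing complexes, while fresh initiation in dilute, cold lysate should be negligible. The long incubation is therefore unlikely to erase the difference.

At the counting step, rpl10a itself needs care. Any surviving injected RNA will contribute reads to its coding sequence and presumably lacks the native 5′ TOP element that confers mTOR sensitivity. Exclude that gene or use reads from its endogenous untranslated regions.

You should see a clear, coordinated fall in bound-to-input ratios for ribosomal protein mRNAs in treated embryos, with their input levels unchanged. As a rough example, going from 80% loaded to 20% would give about a fourfold drop, softened somewhat by bead background. Most other messages should stay near their vehicle ratios, or rise slightly because they now make up more of the bound library.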